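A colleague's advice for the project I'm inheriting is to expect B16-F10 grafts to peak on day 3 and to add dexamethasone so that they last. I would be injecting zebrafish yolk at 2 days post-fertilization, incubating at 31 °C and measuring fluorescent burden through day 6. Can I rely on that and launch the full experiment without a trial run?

No, I still need a small pilot, although the advice fits my conditions. These grafts enlarge for three days, lose burden suddenly between days 3 and 4, and keep dwindling. Dexamethasone blocks that sudden loss and leaves more cells on days 5 and 6. However, laboratories report different outcomes for yolk grafts, and I shouldn't build my analysis around a peak I haven't seen with our cells. If ours shrink from the start, I can't count on the drug to save them.

I'll inject yolk and the perivitelline space, keep both at 31 °C and take pictures on days 0 through 6. Tumor area times mean fluorescence, calibrated to cell number and scaled to day 0, gives me the curves. A curve that turns over gets two numbers, peak/initial for growth and final/peak for persistence. Any other gets final/initial.

If the cells grow only in the perivitelline space, I'll work there. If yolk gives the expected rise and fall, I'll launch with dexamethasone at a tolerated dose and a vehicle arm.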